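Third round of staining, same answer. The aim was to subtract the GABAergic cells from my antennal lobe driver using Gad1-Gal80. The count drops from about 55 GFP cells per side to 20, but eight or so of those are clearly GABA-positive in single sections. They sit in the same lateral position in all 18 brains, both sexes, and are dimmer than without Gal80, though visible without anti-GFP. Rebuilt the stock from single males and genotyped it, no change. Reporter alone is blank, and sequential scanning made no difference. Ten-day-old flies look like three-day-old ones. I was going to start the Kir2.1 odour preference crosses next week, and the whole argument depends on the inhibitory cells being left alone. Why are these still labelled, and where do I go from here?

Most likely those eight cells make too little Gal80 to overcome your driver. The dimming suggests partial repression, and the fixed position suggests a subtype where Gal4 is strong or the Gad1 construct is weak. Leftover developmental GFP should have faded by ten days. Hold the behavioural crosses, since even residual Kir2.1 could silence them.

The quickest test is a second copy of Gad1-Gal80. Further dimming points to dose, and disappearance may solve your problem. Also try a Gal80 from a co-expressed gene such as VGAT, if you can get one. Its promoter may be stronger in those eight cells, though only staining with your driver will tell. In parallel, start building Gad1-T2A-LexA driving LexAop-Gal80, which follows the endogenous gene and amplifies Gal80.

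Less likely, the cells contain GABA but express little Gad1. If extra Gal80 changes nothing, check by Gad1 HCR in situ, because no Gad1 tool will remove them if it is negative. The fallback is split-Gal4 with a ChAT hemidriver, provided your twelve wanted cells are cholinergic. That also excludes glutamatergic neurons, which can be inhibitory in the antennal lobe.

Validate the fix with Kir2.1-GFP itself at your experimental temperature, staining about ten brains for GFP and GABA. You want no double-positive cells, with the other twelve still labelled.

If you do cross next week, treat it as a pilot, since a phenotype could still come from the inhibitory cells.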